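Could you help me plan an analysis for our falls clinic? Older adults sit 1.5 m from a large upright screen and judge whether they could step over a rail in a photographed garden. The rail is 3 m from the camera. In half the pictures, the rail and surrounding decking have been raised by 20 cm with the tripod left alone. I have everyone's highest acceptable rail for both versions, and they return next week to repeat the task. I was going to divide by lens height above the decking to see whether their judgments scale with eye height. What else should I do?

Use the return visit to measure where each person sees their own eye level in each garden. Lens height above the decking describes their experience only if they put eye level at the vanishing point. In pictures, experienced eye height can be off by a quarter or so in either direction. Perceived eye level can also rise with the decking, so your 20 cm change might be experienced as only 10 to 15 cm. You could then blame age for what looks like weak scaling.

After the stepping judgments, present both gardens again with the same chair, posture and screen position, and with the rail fixed at one height. Ask the person to move a thin horizontal line until it seems level with their eyes in the scene. Collect eight settings per garden, four starting at the top and four at the bottom, with the scenes in random order. Include a blank screen to catch any general tendency to set the line high or low.

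Average each person's settings for each garden. Measure the screen distance h from the foot of the rail's supports in that picture up to the average. Subjective eye height is H = hD/d, with D the depicted distance and d the screen distance, so yours is 2h. Note the setting's distance from the vanishing point too, since the line can move up while H shrinks.

Divide that visit's critical rail height by the corresponding H, both in centimetres, and calculate your planned ratio as well. For each ratio, estimate the within-person difference between gardens with a confidence interval. Scaling predicts zero. Then divide the percentage change in critical height by the percentage change in each eye height. Full scaling gives one.

Publish the two ratios together. Subjective scaling has only limited support, drawn from doorway judgments, so treat this comparison as its test for stepping. Cues such as plank width may also influence your participants.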